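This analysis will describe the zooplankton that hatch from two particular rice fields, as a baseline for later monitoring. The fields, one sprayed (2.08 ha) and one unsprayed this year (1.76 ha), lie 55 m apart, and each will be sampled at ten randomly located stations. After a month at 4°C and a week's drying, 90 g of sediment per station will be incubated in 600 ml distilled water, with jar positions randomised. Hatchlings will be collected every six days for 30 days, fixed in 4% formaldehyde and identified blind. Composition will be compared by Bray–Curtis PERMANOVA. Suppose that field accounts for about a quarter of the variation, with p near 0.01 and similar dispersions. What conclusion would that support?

Resting eggs accumulate in sediment, and chilling, drying and rewetting prompt a portion of them to hatch. Each jar therefore samples the community able to emerge from one station under our conditions. Bray–Curtis dissimilarity measures how much two jars differ in their taxa and abundances, and PERMANOVA asks whether the true field labels separate the jars better than shuffled labels do. Similar dispersions indicate that a significant result reflects a shift in typical composition, with little reason to attribute it to one field being patchier.

Nearby stations may share species simply through proximity, which raises the question of whether ten stations count as ten replicates. That depends on what they are meant to represent. For a test of spraying, they would be subsamples of a single field per treatment. Our aim, however, is to describe these two particular fields, and locating stations at random makes them independent draws from each field, even if the eggs are patchily distributed. Patchiness contributes to the variation among stations, against which the field difference is judged. If a spatial gradient makes one field differ from the other, that is still a real difference that the baseline should record. The layout therefore suits the question, while randomised jar positions and blind identification guard against differences introduced in the laboratory.

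The result would support the conclusion that these two fields differ in the composition of the zooplankton that hatch from their sediments. Field identity would account for about a quarter of the variation, with the remaining three quarters lying among stations within fields, including jar-to-jar variation. We will report each field's taxa, abundances and spread, identify the taxa contributing most to the difference without assigning it a cause, and use a separate baseline for each field in later monitoring.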